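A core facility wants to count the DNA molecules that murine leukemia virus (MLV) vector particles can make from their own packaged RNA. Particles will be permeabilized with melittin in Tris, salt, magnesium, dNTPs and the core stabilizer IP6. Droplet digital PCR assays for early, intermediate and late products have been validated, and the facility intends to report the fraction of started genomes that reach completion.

Digital counting is only as informative as the reaction before it, and this reaction lacks millimolar ribonucleotides. Without them, permeabilized MLV makes little DNA and almost none as long as 1.5 kb, so sound particles appear unable to finish.

Include neutralized ATP at 6.7 mM. CTP at that concentration also serves. GTP, UTP and extra IP6 all stabilize cores, yet none restores full synthesis. The reason is unknown.

The remaining final concentrations are 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 52 µM dATP, 60 µM dCTP, 46 µM dGTP, 80 µM dTTP, 40 µM IP6 and 6.25 µg/mL melittin. Although ATP exceeds magnesium, do not compensate without testing.

Digest residual plasmid with DNase, inactivate the enzyme, and incubate the particles in this mixture for 10 hours at 37 °C. Column-purify the DNA before generating droplets.

The requirement is established in only one buffer system. Confirm it with a parallel reaction lacking ATP, and measure background with another lacking dNTPs.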